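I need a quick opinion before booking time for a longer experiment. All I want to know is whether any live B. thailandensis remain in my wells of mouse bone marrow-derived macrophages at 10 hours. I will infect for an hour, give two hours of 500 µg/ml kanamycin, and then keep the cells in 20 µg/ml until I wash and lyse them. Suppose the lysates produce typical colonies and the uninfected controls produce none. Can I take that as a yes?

A colony can only grow from something that was alive when you plated it, so you can. Kanamycin may take colonies away, but it cannot supply false ones.

The low dose becomes a problem when a conclusion rests on how many bacteria you recover. In macrophages like yours, leaving 20 µg/ml on for seven hours cuts Burkholderia counts, even though it has little killing effect in medium alone. It also makes a more sensitive species seem to fare worse than a relative that it would otherwise keep pace with. For measuring growth or ranking species, you would wash after the kill step and carry on without antibiotic.

You are asking only whether anything viable remains in the wells. A positive result obtained under conditions that push counts down answers that fully, and a drug-free repeat would add nothing to it.

Keep your schedule, plate the 10-hour lysates with your uninfected controls, and inspect the colonies as you normally would. If the plates look as you describe, record that viable bacteria remain and book the next experiment.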